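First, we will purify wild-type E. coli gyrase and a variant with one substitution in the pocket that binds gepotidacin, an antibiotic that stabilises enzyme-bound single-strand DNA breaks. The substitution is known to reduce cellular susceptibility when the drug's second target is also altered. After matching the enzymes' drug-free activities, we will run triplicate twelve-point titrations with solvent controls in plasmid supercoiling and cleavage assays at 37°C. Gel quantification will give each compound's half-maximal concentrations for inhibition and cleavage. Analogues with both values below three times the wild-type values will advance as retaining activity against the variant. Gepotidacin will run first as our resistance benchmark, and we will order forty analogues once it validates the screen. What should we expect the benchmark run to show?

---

The need for a second altered target in cells could suggest that this substitution does little alone. But gepotidacin attacks both gyrase and topoisomerase IV, and either can kill the cell, so a sensitive partner masks a resistant gyrase. Our purified assay removes that partner. We therefore have good reason to expect a biochemical difference, although the cellular result does not tell us which measurement will carry it.

A feeble enzyme preparation could imitate resistance by giving little cleavage, and contaminating nuclease could imitate drug action by nicking the plasmid. Matching activities and running solvent controls should largely cover both. Matching could conceal a shift if it required so much enzyme that the curves simply measured drug depletion, but gyrase normally works at low nanomolar concentrations in supercoiling assays, well below the gepotidacin needed to inhibit it.

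The harder question is what a half-maximal concentration leaves out. Each curve is scaled to its own plateau, so the midpoint says nothing about how much DNA is broken. A pocket substitution can weaken binding, but it can also leave a bound drug less able to hold the DNA in its cleaved state. Suppose wild-type cleavage levelled off at thirty percent of the plasmid and variant cleavage at three percent. The midpoints could be identical despite a tenfold loss of the lesions that kill cells. Supercoiling need not expose this, because a bound drug can stall the enzyme without stabilising a break. Our rule could then pass gepotidacin itself, or fit a meaningless midpoint to a nearly flat trace.

We should expect, with moderate confidence, markedly weaker single-strand cleavage by the variant, but we cannot count on a threefold shift in either midpoint. Before ordering analogues, we should add maximal background-subtracted nicking, relative to wild type at equal enzyme concentration, to the advancement rule, counting an unfittable cleavage curve as a failure. If gepotidacin fails that revised rule, the screen has its benchmark.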